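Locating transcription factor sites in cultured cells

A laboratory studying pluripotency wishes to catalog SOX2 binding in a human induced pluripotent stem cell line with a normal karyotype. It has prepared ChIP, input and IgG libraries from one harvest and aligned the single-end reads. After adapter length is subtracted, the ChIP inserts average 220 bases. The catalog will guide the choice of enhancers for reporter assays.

Although input is usually supplied as a safeguard, it can increase the number of peaks severalfold. The likely cause lies in how MACS2 sets its background, which is the larger of the genome-wide rate (reads × fragment length / effective genome size) and local rates. Local rates come from the control when one is given, and otherwise from 10 kb of surrounding ChIP signal. A sparse or uneven control can therefore lower the threshold enough to admit noise. Evaluate each control as follows.

1. Set `--nomodel --extsize 220` throughout. An automatic length estimate that is much too short can also inflate counts.
2. Run `macs2 callpeak -t sox2.bam -g 2.7e9 --nomodel --extsize 220 -q 0.05 -n none`. Repeat under new names with `-c input.bam` and with `-c igg.bam`. Filter blacklisted regions from all outputs.
3. Tabulate totals and overlaps, flagging any control that multiplies the total.
4. Repeat with `-q 0.01`, and with `-g 2.45e9`. Large changes reveal many marginal calls.
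5. Assess shared and run-specific peaks as separate groups. This is the decisive step, because strong shared sites can conceal poor ones. For each group, compare summit height with flanking ChIP coverage, and SOX2 motif frequency with that in matched random regions.
6. Retain a control that chiefly eliminates artifacts or adds distinct, motif-rich peaks. If its additions are chiefly flat and motif-poor, adopt the no-control list and remove sites showing an obvious corresponding pileup in the control.
7. Verify that established targets, such as NANOG, remain, and report the counts from all runs. Process any samples to be compared in the same way.

This advice rests on limited observations in liver, without experimental validation of the disputed sites. It supports checking controls, but does not establish that omission is generally superior. Good input remains important for amplified genomes and for broad marks, whose surroundings contain real signal.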